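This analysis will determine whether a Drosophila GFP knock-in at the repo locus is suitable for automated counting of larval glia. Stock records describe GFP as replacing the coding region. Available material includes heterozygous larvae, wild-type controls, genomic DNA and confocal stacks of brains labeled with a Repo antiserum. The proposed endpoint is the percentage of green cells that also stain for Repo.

Overlap will count as evidence only after we exclude antibody binding to the reporter, since a retained Repo fragment could make every green cell positive. We will compare staining with wild type, looking for signal outside nuclei, and sequence and translate the insertion junction. Any fusion will be expressed in Repo-negative cells and stained. If it is recognized, we will pair an independent glial marker with Repo in controls and with GFP in stage-matched knock-ins. We will compare double-positives as fractions of each labeled population, limiting conclusions to population agreement.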